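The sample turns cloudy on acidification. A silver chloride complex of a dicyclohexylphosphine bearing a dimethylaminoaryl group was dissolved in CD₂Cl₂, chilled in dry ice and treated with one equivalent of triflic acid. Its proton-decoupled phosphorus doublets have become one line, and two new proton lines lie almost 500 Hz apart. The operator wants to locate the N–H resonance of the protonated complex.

A proton splitting that large indicates a direct P–H bond. The product is a phosphonium salt, and the cloudiness is almost certainly AgCl, whose precipitation pulls silver off the ligand. Cooling cannot be relied on to stop this, and HBF₄, although untested, probably behaves similarly.

Start again with HCl. Its chloride apparently holds silver in a soluble ammonium dichloroargentate zwitterion.

Take reference spectra of 10 mg of fresh complex at −70 °C. Add 4 M HCl in dioxane, 0.25 µL per µmol, in a dry ice bath, and return the tube cold. If the new phosphorus peak is shapeless, try −60 °C and then −50 °C before rejecting it. Avoid warmer temperatures, where decomposition is likely.

Success appears as a broad doublet that survives proton decoupling, with about three quarters of the original splitting. Verify the N–H, near 10 ppm, by ¹H–¹⁵N HSQC. Some starting complex may remain.

This remedy rests on one ligand and a computed assignment, so check stability by repeating the coldest spectrum afterward.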